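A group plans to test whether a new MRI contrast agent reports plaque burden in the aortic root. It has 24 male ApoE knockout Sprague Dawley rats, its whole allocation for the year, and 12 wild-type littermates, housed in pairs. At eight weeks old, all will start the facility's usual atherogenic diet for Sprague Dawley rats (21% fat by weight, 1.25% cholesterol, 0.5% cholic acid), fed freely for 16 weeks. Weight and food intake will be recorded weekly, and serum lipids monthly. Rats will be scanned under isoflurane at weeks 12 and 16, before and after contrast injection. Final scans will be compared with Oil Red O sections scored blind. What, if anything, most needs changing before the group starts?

The comparison rests on 24 knockouts that cannot be replaced this year, so they need to reach week 16 with plaque and be well enough for two anaesthetics.

The measurements look reasonable. Scanning before and after injection gives each rat its own baseline, and blind Oil Red O scoring suits lipid-rich root lesions. Four weeks between scans should clear most agents, and the second precontrast image would reveal any residue. Using only males narrows the claim without undermining it, while pair housing blurs individual food intake, which is not the endpoint.

The diet looks equally well controlled, since everyone eats the same food. However, it is the usual recipe for ordinary Sprague Dawley rats, which resist high blood cholesterol. Cholic acid helps overcome that resistance by increasing cholesterol absorption and suppressing its conversion to bile acids. The knockouts already clear remnant lipoproteins poorly, so the same food is a far heavier burden for them.

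With 1.25% cholesterol fed freely for 16 weeks, I would expect extreme lipaemia, with a serious risk of liver or kidney injury and of deaths or humane endpoints before the first scan, although results on knockout survival with such diets differ between labs. Survivors could then be much sicker than their littermates and clear the agent more slowly, so lingering blood signal at the root might pass for plaque uptake. Weekly weights and monthly lipids would record the decline, but with every rat starting together, the warning would come after the whole allocation had been exposed.

A gentler diet has its own cost, because rats develop plaque slowly and lesions may be small at 16 weeks. Still, feeding can be extended, whereas lost animals cannot be recovered.

I would change the diet for both genotypes to a cholate-free Western formula, keeping the fat and lowering cholesterol to about 0.2%. As a precaution, start three knockouts six weeks ahead, and use their condition and week 16 root sections to decide whether the main scans should move later. I am fairly confident that the diet is the largest avoidable risk, though much less sure how quickly the milder one will produce visible plaque.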